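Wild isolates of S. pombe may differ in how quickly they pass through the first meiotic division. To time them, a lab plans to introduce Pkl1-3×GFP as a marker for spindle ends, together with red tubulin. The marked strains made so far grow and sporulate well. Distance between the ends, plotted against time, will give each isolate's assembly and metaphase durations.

Each observed duration equals the native duration plus a tag effect. That effect depends on division, medium and phase, so normal mitosis cannot show it is zero in meiosis I, and spores show only completion. Expect partial Pkl1 loss there, with prolonged metaphase, shorter spindles and anaphase protrusions in almost every zygote.

Therefore, calculate tagged minus untagged for each phase in rich-medium mitosis, mating-medium mitosis and meiosis I, scoring protrusions through breakdown. Check each isolate, since backgrounds may differ. Use the marker only where the strains match, probably assembly, and time metaphase with tubulin alone.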